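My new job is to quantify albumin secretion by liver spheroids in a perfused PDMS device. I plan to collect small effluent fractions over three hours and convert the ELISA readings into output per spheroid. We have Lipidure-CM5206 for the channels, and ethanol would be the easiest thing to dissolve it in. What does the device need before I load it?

Any albumin left on the walls will look like lower secretion. PDMS given this polymer in pure ethanol can still adsorb albumin as bare PDMS does, whereas applying it in ethanol/chloroform reduces adsorption. That benefit is established at 0.23 mg/mL over a few hours, so I'll check recovery of a standard at my expected concentration. Chloroform is toxic and swells PDMS, which means using the hood and trying a short exposure on a spare. I'll coat with 0.5 wt% polymer in 1:9 (v/v) absolute ethanol/chloroform and dry thoroughly before loading spheroids.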